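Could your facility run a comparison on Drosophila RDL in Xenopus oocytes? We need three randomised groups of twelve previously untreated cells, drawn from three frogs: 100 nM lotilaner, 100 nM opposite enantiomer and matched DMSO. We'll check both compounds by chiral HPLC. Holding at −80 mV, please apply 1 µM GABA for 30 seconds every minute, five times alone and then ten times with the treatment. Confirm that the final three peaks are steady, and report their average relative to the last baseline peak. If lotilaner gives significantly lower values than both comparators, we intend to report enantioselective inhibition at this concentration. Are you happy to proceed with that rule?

Repeated GABA pulses can desensitise RDL and, at −80 mV, shift the chloride gradient, either of which could reduce successive peaks without any drug. However, 1 µM lies low on the usual activation curve, each pulse is followed by a wash, and the DMSO group experiences the same schedule. Rundown therefore cannot readily explain a difference between groups. Low agonist gives smaller currents, but the five baseline pulses show their size, and normalising within each cell accommodates differences in expression.

GABA also opens the channel, which may influence how quickly block develops. Ten treated pulses allow inhibition to accumulate, and the requirement for three steady peaks guards against reading it midway. Any effect of DMSO on the membrane or receptor is shared through the matched vehicle.

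Lotilaner is lipophilic, so it can partition into yolk, adhere to tubing and wash out slowly. Using previously untreated cells eliminates persistence from an earlier treatment of the same oocyte. Loss to surfaces would lower the delivered concentration, but equally for both enantiomers, since those surfaces are achiral. Residue in the rig could inhibit a later comparator cell, yet with randomised allocation this would tend to shrink the contrast. Neither process plausibly manufactures the required positive result.

The opposite enantiomer could bring a trace of lotilaner with it, which matters for a potent inhibitor. Chiral HPLC addresses this, and such contamination would again narrow the difference. Oocytes also bring variation between frogs, but randomisation across three donors keeps that from systematically favouring one treatment.

Finally, the two comparisons match the two parts of the claim. Lower values than DMSO establish inhibition, and lower values than the opposite enantiomer establish that it depends on configuration. The conclusion does not require the opposite enantiomer to be inactive, and it asserts no potency ratio that would need full concentration curves.

The comparison can go ahead under the proposed rule, and significantly lower values than both comparators would support enantioselective inhibition at 100 nM.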